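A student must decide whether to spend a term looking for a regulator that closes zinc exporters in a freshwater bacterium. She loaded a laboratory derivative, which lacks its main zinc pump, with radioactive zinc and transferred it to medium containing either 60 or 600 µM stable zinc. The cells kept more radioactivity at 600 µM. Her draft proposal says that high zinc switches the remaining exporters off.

Question 1. Do the counts justify searching for a regulator?

Answer. They do not yet. The chase itself loads cells with zinc, which may inhibit them or dilute their label. Tracer flux equals total export times the labeled fraction of the exportable pool. If that fraction halves, measured efflux halves with the pumps working just as fast.

Question 2. Which two measurements matter most?

Answer. She needs this derivative's own half-inhibitory concentration for growth (IC50), since pump loss can reduce tolerance enormously. She also needs total cellular zinc by ICP-MS before and after each chase. An IC50 near 600 µM and a steep rise in zinc would point to overload, which counting alone cannot detect.

Question 3. How should she repeat the experiment?

Answer. She should test several doses, beginning around one tenth of the IC50 and well above the tracer, with an unchased control. Any dose that slows label loss while zinc content soars should be replaced by a lower one. Overload has been examined only narrowly, and these checks will not distinguish inhibition from dilution or surface binding.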